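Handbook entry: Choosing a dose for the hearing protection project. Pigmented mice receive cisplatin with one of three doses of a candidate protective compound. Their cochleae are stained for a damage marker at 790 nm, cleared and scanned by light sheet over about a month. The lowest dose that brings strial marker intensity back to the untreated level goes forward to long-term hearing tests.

1. Schedule clearing before ranking doses. Beyond one to two weeks in dibenzyl ether (DBE), the stria fluoresces nonspecifically at 647 and particularly 790 nm, sometimes outshining the marker. An effective dose could appear to fail even though the dye is intact.
2. Begin dehydrating each session's cochleae three days ahead, and scan within a week of DBE immersion. Shuffling scan order or subtracting adjacent background cannot remove a glow local to the stria.
3. If cleared ears must queue, move them from absolute ethanol straight into ethyl cinnamate instead. They keep for several weeks in darkness at room temperature. Confirm marker visibility first, because more pigment remains, and use one medium for all doses.
4. Keep tubes off rockers throughout, because agitation can tear the organ of Corti.
5. Plot regional intensities from matched controls lacking primary antibody against days stored, channel by channel. The time limits are approximate and rest on one strain, so any strial rise defines your cutoff.
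6. Select the dose using only scans acquired before that cutoff.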